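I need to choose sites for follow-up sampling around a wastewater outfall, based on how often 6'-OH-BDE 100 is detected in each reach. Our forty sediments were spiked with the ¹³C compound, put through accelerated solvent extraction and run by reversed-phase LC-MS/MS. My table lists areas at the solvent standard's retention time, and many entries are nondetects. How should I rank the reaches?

Reintegrate before ranking, because some nondetects may be false. Native and labeled 6'-OH-BDE 100 both partly become a slightly earlier-eluting OH-pentaBDE, and your extraction enhances this. Identify the pair in an extracted spike, then find it in every injection's labeled channel. Accept only coeluting native peaks with the confirmation transition, checking the earlier position even where the parent is missing. Divide the native parent-plus-product area by the labeled parent-plus-product area, treating standards and blanks identically. Then recount detections, flag those resting on the product alone, and rank the reaches with their spike recoveries alongside.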